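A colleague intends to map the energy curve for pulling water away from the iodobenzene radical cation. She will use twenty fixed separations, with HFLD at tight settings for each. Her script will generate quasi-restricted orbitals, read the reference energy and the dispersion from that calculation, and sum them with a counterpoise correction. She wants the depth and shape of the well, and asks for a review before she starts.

Each point on such a curve is the sum of a Hartree–Fock interaction energy and a dispersion term. Only the second requires restricted orbitals, yet her script lets them supply both. For halobenzene cation–water complexes, that costs about 0.7 kcal/mol in average accuracy compared with an unrestricted (UHF) reference energy.

She should keep her dispersion values and add them to E(complex) − E(cation) − E(water), with all three energies from UHF in the full basis of the complex. Dispersion hardly changes with the reference, so the Hartree–Fock term is the one to fix.

The advantage is an average and may not hold at every separation. She should print ⟨S²⟩ for the complex and cation along the scan, since limited evidence suggests that strong contamination can put UHF last. Whatever it shows, she should compare the UHF, restricted open-shell and quasi-restricted totals with converged CCSD(T) near the minimum.

I recommend running the scan with UHF, changing to a restricted reference if one is clearly closer, or to full DLPNO-CCSD(T) if none is adequate.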